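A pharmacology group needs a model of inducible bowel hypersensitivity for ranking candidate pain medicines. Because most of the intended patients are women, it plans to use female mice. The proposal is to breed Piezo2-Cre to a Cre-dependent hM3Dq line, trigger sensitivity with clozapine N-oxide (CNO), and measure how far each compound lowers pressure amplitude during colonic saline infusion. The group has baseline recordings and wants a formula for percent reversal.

Confine hM3Dq to colon-innervating neurons, and establish that females become hypersensitive before screening anything. Both requirements follow from how the signal arises.

Let B be baseline amplitude, C the amplitude with CNO, and T the amplitude with CNO plus compound. Then percent reversal is 100 × (C − T)/(C − B).

Measuring C requires a dose that excites colonic afferents while sparing breathing. The proposed cross puts receptors throughout the lineage, probably including lung afferents, although that explanation is unproven. Females consequently suffer respiratory distress or die at doses males withstand. Cutting the dose or going intrathecal has not separated these effects.

Location must therefore supply the selectivity. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of mice carrying only Piezo2-Cre. Two months later, measure B, administer 2 mg/kg CNO intraperitoneally under observation, and measure C within two hours.

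The denominator must also clearly exceed zero, which may not happen in females. Evidence is sparse, so pilot both sexes and confirm ganglion expression. If only the male positive controls respond, choose another female model instead of escalating CNO.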